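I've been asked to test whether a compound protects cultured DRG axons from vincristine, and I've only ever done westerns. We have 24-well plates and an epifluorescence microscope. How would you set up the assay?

I'd grow embryonic DRG neurons as spot cultures and measure axon fragmentation. Their axons radiate outwards, making imaging easy. Ask someone experienced to teach you the dissection.

1. Coat plates with poly-D-lysine (0.1 mg/mL), then laminin (3 to 5 µg/mL).
2. Dissociate E13.5 mouse DRGs and spot about 10,000 cells in 2 to 3 µL per well. Allow 15 minutes' attachment in the incubator without drying.
3. Add 500 µL Neurobasal with B27, glutamine, 50 ng/mL NGF and 1 µM each of fluorodeoxyuridine and uridine to suppress glia. Grow for seven days with half-medium changes.
4. Pilot 1 to 100 nM vincristine for 24 to 72 hours, choosing conditions giving about 70% fragmentation. Around 40 nM is typical. Handle it as a cytotoxic.
5. Compare vehicle, vincristine, compound alone and both together in triplicate, adding several compound doses two hours beforehand. Match DMSO and include a SARM1 inhibitor as a positive control if available.
6. Fix in 4% paraformaldehyde for 15 minutes, permeabilise and stain for βIII-tubulin. Pipette gently, because damaged axons detach easily.
7. Image five distal fields per well at 20×, blinded. In Fiji, divide fragmented by total axon area.

Repeat with three independent preparations, which are your n. Explants are easier if dissociation proves troublesome, while adult DRGs avoid timed matings but give less uniform axons.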